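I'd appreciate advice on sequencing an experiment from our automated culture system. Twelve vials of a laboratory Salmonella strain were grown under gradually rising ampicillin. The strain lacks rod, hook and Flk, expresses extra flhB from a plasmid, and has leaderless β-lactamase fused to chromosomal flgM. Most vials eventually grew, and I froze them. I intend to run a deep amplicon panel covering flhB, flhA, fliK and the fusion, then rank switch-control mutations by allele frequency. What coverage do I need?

No depth will rescue that panel, because it omits the likeliest genes. Your plasmid masks recessive flhB mutations, and in liquid, as on plates, any rare way of getting the enzyme into the periplasm is rewarded. Something like half of the lineages may carry secY (prl) changes that let Sec accept the unaltered fusion. Many others may have subtly damaged flagellar pores. Competition in the vials can shift these shares, so allele frequency will not identify the mechanism.

1. Sequence whole genomes from the populations and the ancestor. If you must use a panel, add secY, fliQ, fliP and fliR.
2. Recover large and small colonies from every vial, maintaining flhB expression. Retest them by replica plating, since β-lactamase protects sensitive neighbors. Try bile-salt agar with 15 µg/mL ampicillin, adjusted so that the ancestor fails to grow.
3. Delete fliP in a copy of each clone. This is the decisive test, because resistance that survives is not flagellar. In those clones, inspect secY and look for deletions joining the flgA signal peptide to the reporter.
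4. For clones that need fliP, build one derivative without fliK and another with flk restored. Both should lose late export if the pore is responsible. Mutants missing the cleaved domain of FlhB do not need FliK.
5. Determine ampicillin MICs with FlgE-Bla and FliK-Bla in rodless strains carrying each candidate allele. Lower values support a pore defect, though normal ones do not rule it out.
6. If an allele appears in separate vials, test whether the wild-type gene masks it. If so, supply that gene too and rerun the selection to reach rarer alleles.

Do not read a requirement for FliK as evidence that something was built for it to measure. A sluggish pore probably gives it time to act on FlhB anyway, although its transit has not been timed directly.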